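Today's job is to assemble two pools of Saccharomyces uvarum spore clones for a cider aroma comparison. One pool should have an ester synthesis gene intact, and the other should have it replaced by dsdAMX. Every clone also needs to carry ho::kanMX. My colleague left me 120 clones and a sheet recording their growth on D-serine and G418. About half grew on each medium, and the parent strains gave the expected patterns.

Pool membership hangs on the D-serine column, which could contain far more mistakes than the G418 column. Swapped clones would make the pools smell more alike. Correct parents say little about other backgrounds, and swaps both ways would preserve that even split.

Before mixing, I will test every candidate for both pools by PCR, pairing an outside primer with primers inside dsdAMX and the native gene to give distinguishable bands. Conflicts get retested from single colonies, and unresolved clones stay out. I don't know the plate error rate in this species, so I will tally it.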